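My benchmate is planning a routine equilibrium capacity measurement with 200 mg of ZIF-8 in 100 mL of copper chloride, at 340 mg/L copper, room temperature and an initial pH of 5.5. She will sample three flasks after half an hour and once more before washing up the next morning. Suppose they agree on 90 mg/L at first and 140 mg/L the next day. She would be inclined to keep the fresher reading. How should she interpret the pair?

She shouldn't discard the morning value. ZIF-8 is unstable in this solution and can lose copper it has already taken up, so tight early replicates may capture only a passing peak. Since labs report differing behaviour, she should verify the rise by filtering a late sample more finely to exclude particles. If it remains, it indicates release.

She should then keep sampling until dissolved copper settles. If it stays at 140 mg/L, she should report (340 − 140) × 0.100/0.200 = 100 mg/g as capacity and mark the earlier 125 mg/g as transient.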